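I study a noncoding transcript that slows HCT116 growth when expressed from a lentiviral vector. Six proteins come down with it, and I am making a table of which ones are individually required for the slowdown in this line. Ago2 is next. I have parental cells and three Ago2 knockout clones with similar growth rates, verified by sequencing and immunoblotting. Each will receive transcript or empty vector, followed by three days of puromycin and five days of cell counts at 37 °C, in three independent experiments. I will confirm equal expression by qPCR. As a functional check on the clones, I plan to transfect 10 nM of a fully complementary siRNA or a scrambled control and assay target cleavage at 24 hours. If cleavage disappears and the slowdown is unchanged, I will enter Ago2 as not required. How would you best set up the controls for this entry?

An unchanged slowdown only means something if Ago2 is really gone and the assay could have shown a rescue. On the first point you are well covered. A truncated protein might escape an antibody, but it would be unlikely also to escape notice in the sequences and the cleavage test, in three separate clones.

Could the other Argonautes confuse that test? They can load your siRNA and lower its target through deadenylation and decay, so some knockdown may persist in a true null. But you are assaying cleavage, and with an ordinary full-length siRNA that is overwhelmingly Ago2's work. They might also substitute for Ago2 in the growth effect itself. That would matter if you were claiming that the transcript acts independently of microRNAs. Your table asks whether each protein is individually required, and a protein whose relatives can cover for it is correctly entered as not required.

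The growth comparison could mislead if the knockouts already grew so poorly that further slowing was hard to see, or if they expressed different amounts of transcript. Their similar growth rates and your qPCR address both. Each clone also has its own empty-vector partner going through the same infection and puromycin, so selection stress should largely cancel, and a quirk of one clone would appear as disagreement with the other two. Three experiments may miss a small contribution from Ago2, but provided the parental slowdown is well clear of the scatter, they should reveal its disappearance.

I would keep the controls as you have them. Run the siRNA and scrambled pair in the parental cells alongside the clones, so that the parental cleavage shows the assay worked, and express each line's growth rate relative to its own empty vector. I can't predict which answer you will get, but if cleavage is lost and all three clones slow as much as the parent, you can confidently enter Ago2 as not required for the slowdown in HCT116.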